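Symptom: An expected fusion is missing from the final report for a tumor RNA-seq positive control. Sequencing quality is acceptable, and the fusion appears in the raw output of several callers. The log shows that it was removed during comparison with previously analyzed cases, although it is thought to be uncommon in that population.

Likely cause: The historical table counts a case whenever any program reports the pair. False calls from one program can then outweigh agreement in the control.

Check: Split the pair's historical frequency by caller. A high value for one and low values for the rest point to this fault. If several are high, inspect them for shared errors.

Fix: Rebuild the table with harmonized gene names and caller identities intact. Set a vote threshold short of unanimity, such as two of three, and apply it to current and historical samples before assessing recurrence. Define frequency as patients meeting that threshold within a sample divided by all patients analyzed. Begin with a 10% cutoff, confirming that it is well clear of your most prevalent driver. Where one caller alone reports a pair habitually, discount it and review the other evidence. Protect known pathogenic pairs with two votes, and review those with one.

Verify: Evidence for the revised frequencies is limited, so rerun diluted controls and confirmed cases, each excluded from the table. Repeat with protection off and trace any losses. Merely exempting the missing fusion would leave unlisted drivers exposed.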